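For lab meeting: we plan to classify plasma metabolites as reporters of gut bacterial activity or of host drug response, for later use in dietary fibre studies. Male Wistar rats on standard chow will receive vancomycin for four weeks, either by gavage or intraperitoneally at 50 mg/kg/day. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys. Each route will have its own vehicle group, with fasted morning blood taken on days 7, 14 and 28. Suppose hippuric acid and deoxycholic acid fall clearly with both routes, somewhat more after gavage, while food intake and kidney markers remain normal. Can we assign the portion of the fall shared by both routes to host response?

Assigning the shared fall to the host assumes that gavage exposes only the gut bacteria and that injection exposes only the rat. Poor oral absorption broadly supports the first assumption. The second depends on where the injected drug goes.

Intraperitoneal vancomycin enters the circulation and leaves mainly in urine, but mainly renal clearance still allows a small fraction to reach the intestine in bile or across the gut wall. A 300 g rat receives 15 mg daily. If, purely for illustration, 1% reached 10 g of gut contents, the concentration would be about 15 micrograms per gram, whereas susceptible Gram-positive bacteria are typically inhibited at around 1 microgram per millilitre. The true fraction and the extent of binding are unknown here, but very little transfer is needed, and poor absorption keeps the drug in the lumen once it arrives. An occasional misplaced injection into the caecum could add more, and the first sample comes only after a week of dosing.

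The metabolites fit this explanation. Deoxycholic acid is made by bacterial 7-alpha-dehydroxylation, largely by vancomycin-sensitive clostridia. Hippuric acid is conjugated by the host, but much of its benzoate precursor comes from bacterial metabolism of plant compounds in chow. A large gut dose after gavage and a smaller one after injection could therefore lower both, with a somewhat greater fall after gavage.

Normal food intake argues against reduced precursor supply, normal kidney markers argue against renal injury, and the vehicle groups account for handling. None of these tests bacterial exposure. Altered hepatic metabolism remains possible, but it would be a poor explanation of the overlap anyway, because gavaged rats have little systemic drug to respond to.

The shared portion cannot be assigned to host response, and doing so would seriously risk discarding two useful bacterial reporters before the fibre studies begin. Both are more plausibly reporting bacterial suppression by both routes. Before the injected group is used to classify any metabolite, its faeces should be checked against vehicle controls for vancomycin and for changes in bacterial composition.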